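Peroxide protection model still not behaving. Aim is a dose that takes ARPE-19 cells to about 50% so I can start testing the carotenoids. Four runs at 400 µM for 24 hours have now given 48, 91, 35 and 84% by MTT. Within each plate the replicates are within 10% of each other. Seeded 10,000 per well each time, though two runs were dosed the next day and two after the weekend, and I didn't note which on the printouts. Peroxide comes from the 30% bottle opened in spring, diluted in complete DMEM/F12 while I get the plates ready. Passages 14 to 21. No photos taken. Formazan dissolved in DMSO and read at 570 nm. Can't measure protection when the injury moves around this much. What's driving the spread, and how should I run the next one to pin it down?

My best bet is cell density at dosing. Cells consume peroxide, so the dose per cell matters, and confluent ARPE-19 are much more resistant. Your 91 and 84% were probably the weekend plates, which the reader's file dates could confirm.

Next likeliest is peroxide loss while you prepare the plates, since pyruvate in DMEM/F12 and serum both destroy it within minutes. The ageing bottle and passage range are less likely to cause swings in both directions.

For the next run:

- Seed 10,000 per well one and three days before a shared dosing day. Photograph and count spare wells at dosing.
- Treat both with 0, 100, 200, 300, 400, 600, 800 and 1,200 µM. Dilute the stock in water, then into serum-free, pyruvate-free medium immediately before adding.
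- Include 400 µM in your usual medium, both fresh and left for 30 minutes, with matching untreated controls.

A shift between seeding days implicates density, while weaker killing after standing implicates decay. Then fix the schedule, volume and a narrow passage window, and confirm your 50% dose three times. If it still wanders, replace the bottle or try tert-butyl hydroperoxide, which is more stable in medium.

For the carotenoids, bracket that dose on every plate because the curve is steep, and wash before MTT to limit interference.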